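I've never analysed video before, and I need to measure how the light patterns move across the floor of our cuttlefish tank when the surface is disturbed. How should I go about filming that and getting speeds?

I'd film a matt white sheet on the tank floor and get speeds from kymographs in Fiji, which is free. These light patterns, called caustics, constantly merge and vanish, so software that follows individual points tends to give false speeds.

With the cuttlefish out and the water at its usual depth, use one small, flicker-free lamp overhead, or your normal lighting if you want what the animals experience. Avoid filming through the rippled surface. Fix an action camera underwater, pointing down with its shadow out of view. Start at 120 frames per second and 1/500 s, with exposure locked so the bright lines aren't saturated. Film a ruler on the floor, then record five 20 second clips per condition, disturbing the water the same way each time.

Convert a few seconds to an image sequence with FFmpeg and open it in Fiji. Draw a line along the direction of travel and run Reslice. The result shows distance across and time downwards, so moving bands become slanted streaks. Speed is a streak's horizontal extent divided by its duration, so 2 cm over 12 frames is 20 cm/s. Measure about 20 per clip, using several line directions if the motion is irregular.

Try one clip all the way through first. If the streaks break into dots, raise the frame rate.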